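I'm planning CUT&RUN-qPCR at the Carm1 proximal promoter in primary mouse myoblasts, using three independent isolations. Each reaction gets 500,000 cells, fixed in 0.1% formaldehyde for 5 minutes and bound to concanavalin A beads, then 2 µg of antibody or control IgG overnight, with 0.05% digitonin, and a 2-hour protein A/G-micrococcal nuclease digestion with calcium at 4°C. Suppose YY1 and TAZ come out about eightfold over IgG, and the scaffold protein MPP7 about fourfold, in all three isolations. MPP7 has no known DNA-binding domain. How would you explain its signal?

CUT&RUN reports that an antibody has held nuclease near a DNA sequence, so its target need not touch DNA. A scaffold bound to a promoter-bound partner can direct cutting just as a transcription factor does.

The handling offers little reason to expect an invented association. Light formaldehyde fixation preserves existing contacts and limits redistribution during the overnight incubation. It also precedes concanavalin A, so the lectin should not trigger signalling that relocates TAZ or MPP7. Digitonin permeabilises membranes and lets soluble protein escape, which is more likely to lose signal than to deposit membrane-associated MPP7 on a promoter. Calcium activates the nuclease in cells that are already fixed, permeable and cold, leaving little scope for a biological response.

The more serious possibility is indiscriminate cutting, since an active promoter is accessible and two hours gives stray nuclease time to work. However, the IgG reaction shares the beads, enzyme, accessibility and digestion time, so this common background is already in the denominator. To explain the result, the MPP7 antibody would have to quadruple it through extra nuclease retention or cross-reactivity. That is possible, but cold digestion after washing favours local cleavage, and nothing here points to such an excess. A single amplicon cannot exclude it, so testing an unrelated open promoter and MPP7-depleted cells would establish locus and antibody specificity.

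The likeliest explanation is that MPP7 is recruited indirectly to the Carm1 promoter through protein contacts, plausibly in a complex with YY1, which binds DNA, and TAZ, which itself relies on DNA-binding partners. The weaker signal fits indirect tethering, although fourfold versus eightfold cannot be read as relative occupancy across different antibodies. These data do not show that all three occupy the same DNA molecule. Loss of MPP7 enrichment after YY1 or TAZ depletion, with MPP7 abundance unchanged, would support the proposed recruitment route.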